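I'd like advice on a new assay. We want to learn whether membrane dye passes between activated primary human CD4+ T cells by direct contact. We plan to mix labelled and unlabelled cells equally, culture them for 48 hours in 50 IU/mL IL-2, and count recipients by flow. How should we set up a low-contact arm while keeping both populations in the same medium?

Whatever keeps partners from meeting may also change how ready they are to interact. Less exchange then has two possible explanations. Gentle shaking would suit your shared medium, but if dye transfer rises with activation, and shaken cells are less activated, you will overestimate the share that needs contact.

That is a real possibility. Agitation can reduce surface CD25 and the adhesion molecule ICAM-1 on preactivated CD4+ cells, even with your IL-2. The cause may be lost clustering, and reports are inconsistent across labs, so measure it yourself.

Activate each donor's cells together, then divide them into identical shaken and static plates at equal volume and density. Compare both markers' intensity at the split and at 48 hours, expecting less with shaking. Make sure clusters diminish while viability holds. If the markers drop, treat reduced transfer as a mixture of motion, contact and activation effects, and see whether blocking LFA-1 in static wells also reduces it.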